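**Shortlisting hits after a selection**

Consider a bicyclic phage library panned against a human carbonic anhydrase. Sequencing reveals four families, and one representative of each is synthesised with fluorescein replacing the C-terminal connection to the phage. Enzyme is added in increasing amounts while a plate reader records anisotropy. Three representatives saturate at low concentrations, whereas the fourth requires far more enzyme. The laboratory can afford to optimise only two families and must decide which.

These titrations characterise each peptide together with its dye. Tolerance of a protein fusion does not guarantee tolerance of fluorescein, and a badly placed label can shift apparent affinity from nanomolar to micromolar without spoiling the curve. The decision therefore takes three further steps.

1. Prepare every representative unlabelled and with an N-terminal dye, keeping spacers short. When funds are limited, the unlabelled form takes priority.
2. Titrate enzyme into roughly 1 nM of each conjugate. Obtain Kd from the bound fraction, [S − √(S² − 4RL)]/(2L), where R and L are total enzyme and conjugate, and S = R + L + Kd. Disagreement between the two ends far exceeding replicate error suggests that a label interferes.
3. Determine unlabelled affinities by surface plasmon resonance, and choose the two families on those values. The fourth family stays in contention until then.

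The supporting evidence is narrow. It establishes neither a mechanism nor a generally superior terminus, so each peptide must be checked individually.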